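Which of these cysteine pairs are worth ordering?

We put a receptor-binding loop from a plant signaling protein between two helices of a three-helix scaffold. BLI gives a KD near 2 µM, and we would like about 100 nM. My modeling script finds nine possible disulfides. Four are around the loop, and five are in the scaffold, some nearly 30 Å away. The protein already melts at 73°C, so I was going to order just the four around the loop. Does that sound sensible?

**Accepted answer**

Change the order so that it covers different locations. Take one pair at the loop junctions, one fastening the loop to the third helix, and, above all, one closing the far ends of the two helices that carry the loop.

Your 73°C melt says that the protein is folded, but folded helices can be shifted or spread apart. Roughly, observed KD equals intrinsic KD divided by the fraction in the right shape. If that fraction were 0.05, correcting it could give twentyfold tighter binding. Helices behave like stiff rods, so a link 30 Å away could make that correction better than one beside the loop. This explanation is inferred from little evidence, so let your own comparison decide.

Require Cβ spacing of about 3.5–4.5 Å and χ3 near ±90°, leaving contacts and loop-shaping residues intact. Test each purified monomer alongside the parent over 5 nM to 50 µM, then refine with individual twofold series and long dissociations. Rank by KD and off-rate.

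To see whether 100 nM is realistic, measure the natural protein with any omitted contacts mutated.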